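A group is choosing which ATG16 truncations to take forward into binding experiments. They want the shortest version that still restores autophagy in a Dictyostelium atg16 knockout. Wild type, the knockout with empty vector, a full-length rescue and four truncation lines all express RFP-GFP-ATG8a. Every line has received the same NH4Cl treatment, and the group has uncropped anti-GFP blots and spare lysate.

**1. Which band must be identified as the product before any truncation is ranked?**

Find RFP-GFP at about 54 kDa. The fluorophores can stay linked after ATG8a is lost, leaving no detectable free GFP. Scoring 27 kDa would then make working and inactive truncations look alike. Use the spare lysate to confirm that the band contains RFP and, if possible, that it lacks ATG8a.

**2. How should the group choose a truncation?**

For each lane, divide the background-corrected 54 kDa signal by the combined 54 and 70 kDa signals. Choose the shortest version that reproducibly raises this relative index from the empty-vector level to near the full-length rescue. A visible product alone does not prove rescue, because the knockout still forms some autolysosomes.

**3. What should they check before committing?**

Evidence for this pattern comes from a single construct and treatment, so their own knockout must show less product than wild type. Any free GFP joins both numerator and denominator only if it is autophagy-dependent. In live cells, rescue should also increase the red-only share of red-only plus yellow puncta.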